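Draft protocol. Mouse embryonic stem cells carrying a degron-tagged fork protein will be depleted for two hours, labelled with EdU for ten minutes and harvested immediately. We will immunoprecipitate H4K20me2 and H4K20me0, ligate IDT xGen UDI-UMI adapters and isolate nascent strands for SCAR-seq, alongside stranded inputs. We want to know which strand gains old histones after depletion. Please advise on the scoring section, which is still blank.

Comments. New histones acquiring the parental mark would matter after a long chase, but immediate harvest leaves little time for that.

The delicate step is translating the orientation of a read into the identity of a molecule. If that translation is backwards throughout, every internal relationship survives while every absolute direction is wrong.

Your adapters are reported to deliver the complement of the nascent strand, contrary to what generic adapter geometry suggests. Under the usual score, the two marks would still oppose each other, yet each would be assigned to the wrong strand. The report offers neither a mechanism nor a direct adapter comparison, so the section needs both a correction and a test.

1. Define F and R by whether read 1 maps forward or reverse, and subtract the matched input, setting negative values to zero.
2. Score (R − F)/(R + F), making sure that no other step swaps strands.
3. Add an MCM2-2A H4K20me2 sample, using the same adapters and code.
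4. Look for its known leading bias, negative left of initiation zones and positive to the right. If it is mirrored, reverse the sign for all samples.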